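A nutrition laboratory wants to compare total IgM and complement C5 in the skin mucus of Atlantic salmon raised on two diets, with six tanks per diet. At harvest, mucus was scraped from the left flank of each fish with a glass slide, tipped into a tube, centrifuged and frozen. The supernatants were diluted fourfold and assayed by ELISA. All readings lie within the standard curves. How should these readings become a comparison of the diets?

Begin with the path from fish to well. If mucus contains a protein at concentration C, collection passes on a fraction r of that concentration, and the sample is diluted by a factor d, then the well contains w = rC/d. Hence C = dw/r.

The term r needs attention when mucus is soaked into a wipe, gauze or cotton and spun back out. Such materials retain different proteins to different degrees, so each must be checked for each target against a matched aliquot that touched no absorbent.

Here the mucus went from a glass slide into a tube. There was no absorbent to retain anything, and these samples are already the kind that would serve as the reference in that check. We can therefore take r as 1, leaving C = 4w.

Read w from each protein's standard curve and multiply by four. Average the fish within each tank, since diets were assigned to tanks. Then compare the two sets of six tank means for each protein, reporting the difference and its confidence interval.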